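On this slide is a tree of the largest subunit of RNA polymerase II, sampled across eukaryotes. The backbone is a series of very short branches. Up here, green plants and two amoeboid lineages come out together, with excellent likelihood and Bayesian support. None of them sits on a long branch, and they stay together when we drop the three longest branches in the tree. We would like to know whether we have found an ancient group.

Ask yourselves who is left behind when fast lineages attract each other. The slow ones are, and they look alike because they have kept ancestral residues. Dropping three extremes doesn't settle this, because neighbors only about twice as long may be enough.

So rank divergence without this tree. Count each sequence's unique substitutions in nearly invariant columns. Then make 100 random sequences of the same length and average composition, add each separately, and run parsimony with 20 random addition orders. They tend to land on divergent branches. Remove any sequence or group catching at least 5%, and go again, about four rounds in all. That repetition matters most, because each layer hides the next. As taxa run low, use ranks, and finish by repeating both measures with each remaining lineage's slowest member.

Are our plants and amoebae always the slowest? Then we report the group as indistinguishable from artifact, whatever its support. We haven't disproved it, and this check is a lightly tested heuristic, so we turn to other genes and shared indels.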